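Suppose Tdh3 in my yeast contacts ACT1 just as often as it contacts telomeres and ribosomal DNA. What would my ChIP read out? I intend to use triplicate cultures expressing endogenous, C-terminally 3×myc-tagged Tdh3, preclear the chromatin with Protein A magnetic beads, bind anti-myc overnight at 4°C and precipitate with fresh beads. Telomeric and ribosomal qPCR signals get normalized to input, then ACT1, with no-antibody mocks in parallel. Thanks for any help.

ChIP works best for proteins concentrated at particular DNA sites, and normalizing to ACT1 assumes that this locus is unbound. Tdh3 is an abundant, largely soluble enzyme that here contacts ACT1 too. Assuming ordinary formaldehyde crosslinking, its real contacts enter both numerator and denominator and divide out.

The loci also differ in copy number and chromatin state. Input normalization removes the advantage of the ribosomal and telomeric repeats. Differences in shearing and nonspecific recovery of highly transcribed DNA can survive that correction, but should shift the ratios only modestly, perhaps leaving telomeres somewhat below ACT1.

The myc tag could impair Tdh3's role in silencing. To change these ratios, however, it would have to redistribute Tdh3 between loci, since a general loss of binding cancels. Nothing here suggests that a small tag at endogenous expression would do so.

The expected readout is therefore about 1 for both telomeres and ribosomal DNA, correctly indicating no preference over ACT1. That does not mean no contact. Percent input may exceed the no-antibody mocks at all three loci, and an untagged strain precipitated with anti-myc would help distinguish uniform Tdh3 association from antibody background.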